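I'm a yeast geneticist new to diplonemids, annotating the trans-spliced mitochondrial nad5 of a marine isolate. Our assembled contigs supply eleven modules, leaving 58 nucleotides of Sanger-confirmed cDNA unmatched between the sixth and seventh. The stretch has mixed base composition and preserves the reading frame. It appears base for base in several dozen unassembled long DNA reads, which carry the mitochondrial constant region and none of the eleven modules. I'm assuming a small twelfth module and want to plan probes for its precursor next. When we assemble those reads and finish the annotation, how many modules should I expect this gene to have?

Could something other than a module put 58 nucleotides into this cDNA? Diplonemids append uridines at some module junctions, but that would give a run of T, and this stretch is mixed. Could substitution editing be disguising a piece of a known module? That would leave mismatches against the DNA. Here the whole stretch matches exactly, in reads lacking the other modules. That also makes a reverse transcription artefact very unlikely.

Could the reads come from a nuclear copy? It is possible, but I see little reason to think so. There are several dozen, and they carry the mitochondrial constant region. A copy of the spliced transcript should also bring neighbouring modules along. A separate mitochondrial chromosome fits better, and an assembler could easily lose one whose sequence is mostly shared with others.

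Could the stretch hide two or more tiny modules? Some diplonemids do have very short ones. I would worry if the match were partial or scattered. But all 58 bases lie together in the DNA, so one piece explains them, and that length is plausible for a module.

Could another module be escaping notice elsewhere? An internal one should leave unexplained bases in the cDNA, and you report only this gap. A terminal one could be missed if the cDNA were incomplete, but nothing you describe suggests that.

I would expect twelve modules, with high confidence. The new one becomes the seventh, and the later ones move up by one. Go ahead with the assembly and the precursor probes.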